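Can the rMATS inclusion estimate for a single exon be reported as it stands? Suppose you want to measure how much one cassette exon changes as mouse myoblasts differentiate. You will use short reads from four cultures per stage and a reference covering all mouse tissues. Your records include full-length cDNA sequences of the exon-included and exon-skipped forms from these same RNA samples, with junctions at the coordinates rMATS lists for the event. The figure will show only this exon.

Use the estimate from the full reference, and report it in the ordinary way.

A broad reference causes trouble when rMATS is used to discover events. The program builds candidates from annotated isoforms whether or not they are expressed, so the significant list can gain structures absent from the sample along with real events. A small P value does not tell these apart. In that setting, it is worth comparing full and expressed-only annotations and inspecting junctions for the extra calls.

Here, the cDNA sequences already answer the question that comparison would raise. Both paths exist in these samples, at the listed coordinates. What remains is the size of the change, and surplus isoforms do not generally make rMATS estimates less accurate for real events.

1. Run rMATS with the usual reference, the correct read length and the correct library strandedness.
2. Find the event in the skipped-exon table by its exon and flanking coordinates, so that you take the row corresponding to your sequenced forms.
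3. Check the inclusion and skipping counts in each culture. Low coverage makes an estimate noisy with any reference.
4. Read the inclusion level for each replicate. It equals (I/LI) / (I/LI + S/LS), where I and S are the inclusion and skipping counts, and LI and LS are the effective lengths of the two forms.
5. Take the difference between the stage means. rMATS subtracts group 2 from group 1, so confirm the sign against your input order.
6. Plot the individual cultures, and give the difference with its significance. State the reference version and whether you used junction counts alone or included exon-body reads.

There is no need for a second annotation or a slower tool. Put the estimate in the figure, and cite the cDNA sequences as evidence for the two forms.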